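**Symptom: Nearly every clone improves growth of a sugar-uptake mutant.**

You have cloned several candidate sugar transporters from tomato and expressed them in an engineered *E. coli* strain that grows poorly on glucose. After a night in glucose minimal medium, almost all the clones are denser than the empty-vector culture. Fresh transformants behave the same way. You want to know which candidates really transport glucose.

First, grow the plasmid-free host beside the empty-vector strain. Include your candidates, a vector with an unrelated insert or deleted cloning site, and ideally an inactive candidate. Omit the plasmid's antibiotic from the plasmid-free culture. If only the empty vector does badly, the rescue is probably false.

A vector can harm its host, and cloning can remove that harm in every replicate. In *E. coli* GR536, intact pBAD30 promotes lysis by a resident ϕ80 prophage, and disrupting the cloning site reduces it. The evidence covers only that pairing and the mechanism is unknown, so check your own system as follows.

1. Read OD600 about every six minutes and plot it on a linear axis. Look for stalls or dips below about 0.25. Lysed cultures can regrow, so endpoints, hourly readings and logarithmic plots may conceal the event.
2. Repeat with a carbon source the mutant uses well. Continued lysis points away from sugar starvation.
3. Centrifuge samples taken around the stall and spot tenfold supernatant dilutions on a soft-agar lawn of a sensitive strain. Plaque-forming units per mL equal plaques × fold dilution / mL spotted. Count viable cells too, since high titres can accompany nearly normal growth.
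4. If plaques appear, test a lawn lacking the suspected receptor, such as a matched Δ*fhuA* strain for ϕ80. Loss of plaques supports the identification, and genome sequencing can confirm the prophage.
5. Replace a harmful empty vector with an inactive-insert or cloning-site-deleted version. Excise any FRT-flanked host resistance cassettes with FLP recombinase, which also reduces lysis in GR536. The prophage remains, so verify that the new control tracks the plasmid-free host without collapsing.
6. Accept candidates only if they outgrow validated controls specifically when growth depends on glucose. Then measure uptake to establish transport.

If the empty vector passes these checks, you can keep using it.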